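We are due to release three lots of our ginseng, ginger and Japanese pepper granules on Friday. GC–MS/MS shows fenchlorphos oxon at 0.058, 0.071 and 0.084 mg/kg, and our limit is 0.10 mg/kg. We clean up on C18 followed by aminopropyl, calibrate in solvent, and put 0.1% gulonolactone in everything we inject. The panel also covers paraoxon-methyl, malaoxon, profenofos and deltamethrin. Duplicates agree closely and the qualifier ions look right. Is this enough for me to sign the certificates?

Please hold all three lots. Under these conditions, fenchlorphos oxon and paraoxon-methyl can show only about half of what is present, despite good duplicates and ion ratios. Provisionally doubled, your results are roughly 0.12, 0.14 and 0.17 mg/kg. That factor has little validation behind it, so keep it off the certificates and do not extend it to malaoxon.

The suspected cause is gulonolactone acting together with the matrix, which adding it to your standards cannot cancel.

1. At levels bracketing your limit, make solvent standards (A), extracts spiked after cleanup (B) and granules spiked before extraction (C). Run each in triplicate with and without gulonolactone, subtracting unspiked responses.
2. Locate any shortfall. Low B/A implicates the measurement, while low C/B implicates the preparation.
3. Choose conditions for each analyte that give C/A of 70–120% and RSD no higher than 20%. Profenofos and deltamethrin may need the protectant, so do not remove it across the panel.
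4. For suppressed oxons, use a separate protectant-free injection, matrix-matched standards or standard addition.
5. Verify that remedy with an independent spike at 0.10 mg/kg, then requantify the lots before signing.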